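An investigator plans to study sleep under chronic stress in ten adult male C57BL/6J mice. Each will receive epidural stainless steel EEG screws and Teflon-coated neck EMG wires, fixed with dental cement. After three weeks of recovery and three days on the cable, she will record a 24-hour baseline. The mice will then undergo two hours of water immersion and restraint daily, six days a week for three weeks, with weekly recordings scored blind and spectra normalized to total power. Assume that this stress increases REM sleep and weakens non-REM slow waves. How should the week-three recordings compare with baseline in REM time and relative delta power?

At week three, the mice should spend more time in REM sleep and show lower relative delta power in non-REM sleep than they did at baseline.

The extra REM will appear as more minutes per 24 hours, scored from theta-dominated EEG with neck muscle atonia. Weaker slow waves reduce power at about 0.5–4 Hz. Because delta also contributes to total power, its relative fall will be smaller than its absolute fall, and faster bands will take a larger share even if their own power is unchanged.

Since the stress recordings always come later, could ageing electrodes produce the same pattern? They would have to lose low frequencies selectively, or degrade enough for other states to be mistaken for REM. Neither is likely between three and six weeks after surgery. The initial healing is largely over by baseline, and cemented epidural screws and insulated EMG wires normally remain usable well beyond this period. Modest drift mainly changes overall amplitude, which normalization removes, and it leaves the patterns used for scoring recognizable. A loose screw or broken wire usually produces obvious artefact in an individual mouse, rather than a consistent shift across ten.

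Comparing each mouse with its own baseline over matching clock hours should therefore show increased REM time and reduced relative delta power, with the weekly recordings tracing how these changes develop.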